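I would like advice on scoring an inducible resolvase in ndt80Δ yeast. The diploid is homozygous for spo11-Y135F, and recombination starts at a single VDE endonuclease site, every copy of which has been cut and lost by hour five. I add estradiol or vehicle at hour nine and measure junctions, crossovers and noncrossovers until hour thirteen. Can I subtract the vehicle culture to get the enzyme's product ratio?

Yes, you can. Subtraction misleads when arrested cells keep making breaks, because the nuclease probably cuts young intermediates that would have become background noncrossovers. Your Spo11 is catalytically dead and your VDE sites are used up four hours before induction, so nothing replenishes those intermediates.

Calculate each product's gain from hour nine to hour thirteen, subtract the corresponding vehicle gain, and divide net crossovers by net noncrossovers. Confirm that junctions fall as products rise. A value near one indicates unbiased resolution at this site, and a much higher value indicates crossover bias.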